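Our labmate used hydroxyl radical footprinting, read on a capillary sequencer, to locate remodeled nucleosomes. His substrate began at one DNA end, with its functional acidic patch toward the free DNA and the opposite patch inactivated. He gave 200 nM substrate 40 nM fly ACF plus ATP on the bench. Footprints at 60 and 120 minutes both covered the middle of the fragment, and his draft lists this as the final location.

The footprints probably show a stop along the way. Such octamers travel on toward the distant end, but with substrate in fivefold excess over ACF, they can linger centrally and need a night or several days to move on.

He should footprint aliquots at 4, 17, 48 and 90 hours, with matched ATP-free samples, and follow a companion reaction containing 500 nM ACF from its first seconds. Those times are only a rough guide. The word "final" is justified once footprints taken several-fold apart in time coincide and resemble the enzyme-rich result. Until then, he should describe only the direction of travel.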